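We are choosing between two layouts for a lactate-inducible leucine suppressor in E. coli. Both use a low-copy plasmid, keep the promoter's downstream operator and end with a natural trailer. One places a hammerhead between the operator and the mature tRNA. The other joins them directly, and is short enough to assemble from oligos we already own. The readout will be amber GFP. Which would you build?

The layouts differ in what is responsible for making the product's front end. Regulatory DNA downstream of a start site gets copied into the transcript, and leaving its removal to the cell assumes that enzymes adapted to natural precursors will cope with a foreign one. Sometimes the result is an RNA that does nothing.

Your shorter layout hands that job to RNase P, and with this operator and suppressor, host processing is insufficient, though why is unknown. The 5′ extension abolishes activity. You would save a little on synthesis and get background fluorescence whether or not you added lactate.

Build the hammerhead version, which sheds the operator by itself and restores suppression. Check that the cut falls immediately before the tRNA's first nucleotide, with no restriction site or spacer between them, and that the ribozyme's 5′ arm is complementary to the first several tRNA bases. Put a terminator after the trailer. Don't swap in a native leader to save length, since that option is untested. When you assay with and without lactate, include a catalytically dead hammerhead to test whether your signal depends on cleavage.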